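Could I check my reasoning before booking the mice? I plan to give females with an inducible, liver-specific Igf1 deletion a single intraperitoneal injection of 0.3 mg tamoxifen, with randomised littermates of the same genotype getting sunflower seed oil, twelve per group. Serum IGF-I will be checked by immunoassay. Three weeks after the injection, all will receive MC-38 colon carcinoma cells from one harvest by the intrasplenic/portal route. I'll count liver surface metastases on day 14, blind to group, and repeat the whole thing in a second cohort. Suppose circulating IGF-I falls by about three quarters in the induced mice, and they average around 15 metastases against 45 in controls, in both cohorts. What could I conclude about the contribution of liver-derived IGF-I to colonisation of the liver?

I first ask what separates the groups besides IGF-I. Only one gets tamoxifen and Cre activation, and oestrogen signalling can influence liver immunity and metastasis in females, so oil doesn't cancel everything. However, 0.3 mg is a single low dose, roughly 15 mg/kg, and mice clear the drug and its active metabolites over days. An aftereffect would have to cut metastases threefold when the cells arrive three weeks later, which I think unlikely. Tamoxifen-treated Cre-negative littermates would check the drug's contribution directly.

I also expect growth hormone to rise as IGF-I feedback falls, with some insulin resistance. Those are consequences of losing liver IGF-I, so they affect the explanation of how it acts without undoing its involvement.

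I would conclude that liver-derived IGF-I substantially promotes MC-38 colonisation of the liver in these females, since lowering circulating levels by three quarters reproducibly removes about two thirds of visible metastases. I couldn't say whether it acts on tumour cells, on the liver environment or through those hormonal changes, nor separate initial seeding from growth to a countable size. The remaining metastases needn't be IGF-I independent, because depletion is partial. I'd book the mice.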